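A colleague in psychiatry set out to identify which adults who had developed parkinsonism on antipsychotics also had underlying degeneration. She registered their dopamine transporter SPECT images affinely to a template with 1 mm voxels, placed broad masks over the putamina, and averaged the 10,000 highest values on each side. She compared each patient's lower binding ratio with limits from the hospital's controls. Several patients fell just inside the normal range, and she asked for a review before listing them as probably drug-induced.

Ratios like these come from images in which every structure has been enlarged by the factor needed to fit the head to the template. That volume factor, DET, is the absolute determinant of the affine mapping from native to template millimeters. Since natural striatal volume follows roughly intracranial volume^0.4, the registered striatum ends up proportional to DET^0.6. Her unvarying count consequently picks out only the hottest center in small heads and includes cooler edges in large ones. A DET just 0.2 above average can add around a tenth to a normal ratio, which matters for borderline calls.

She should repeat the extraction with N = round(10,000 × DET^0.6) voxels per side, after confirming that DET rises as heads get smaller and that the masks easily accommodate N. The ratio remains their mean divided by reference uptake, minus one. Controls need identical treatment and fresh limits, or she will overcall degeneration.

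Validation across cameras is lacking, so she should confirm that control ratios now depend less on DET before relabeling anyone.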